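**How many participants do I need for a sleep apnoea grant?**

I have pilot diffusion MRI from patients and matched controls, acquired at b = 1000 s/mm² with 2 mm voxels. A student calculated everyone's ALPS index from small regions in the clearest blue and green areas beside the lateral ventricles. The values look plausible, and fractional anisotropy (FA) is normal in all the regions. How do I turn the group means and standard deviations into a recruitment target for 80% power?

**Best answer**

For a two-sided 5% test, you need roughly n = 16 × (SD/Δ)² per group, where Δ is the difference you want to detect. Remeasure the pilot first, though, because your placement can distort both inputs.

A voxel can look perfectly blue or green, with normal FA, while containing some left–right crossing fibres. These raise Dxx and inflate the index. The inflation can be as large as a disease effect, and it need not be equal in patients and controls. If it doubled your apparent Δ, you would recruit only a quarter of the people you need.

1. Divide the middle tensor eigenvalue by the smallest to make a λ2/λ3 map.
2. On a copy of the colour FA map, black out everything above 1.8. This cutoff is empirical, so check that it removes known crossings and spares coherent tracts, then freeze it.
3. Have someone unaware of participant details view both maps and pick the slice through the ventricle bodies that best separates the blue projection and green association bands.
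4. On the darkened copy, put a 2 × 2 voxel region in each band on each side. Move any that includes a black voxel or lesion.
5. Calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).
6. Keep the student's independent placements and present both versions. Expect the new values to be lower and usually less scattered. A shrinking group gap may mean fibre architecture contributed to it.
7. Base recruitment on the adjusted values, trying a range of SD and Δ because pilot estimates are imprecise.

Mention in the grant that sparse crossings and those below about 50° escape the mask. The ratio also resembles ALPS itself, so some reduction is automatic and may include real perivascular signal. Supporting evidence is thin, and neither version is a validated measure of glymphatic function.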